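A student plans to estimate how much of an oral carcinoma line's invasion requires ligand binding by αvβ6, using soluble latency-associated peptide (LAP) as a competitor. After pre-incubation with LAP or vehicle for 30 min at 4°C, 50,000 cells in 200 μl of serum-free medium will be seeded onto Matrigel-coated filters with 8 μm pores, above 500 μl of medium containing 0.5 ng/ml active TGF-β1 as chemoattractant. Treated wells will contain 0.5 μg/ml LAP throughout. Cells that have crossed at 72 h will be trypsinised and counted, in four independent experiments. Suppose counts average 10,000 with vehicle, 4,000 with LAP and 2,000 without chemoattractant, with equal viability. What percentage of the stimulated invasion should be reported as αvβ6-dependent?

The arithmetic tempts me: stimulation adds 8,000 cells and LAP removes 6,000, giving 75%. But I need to follow the stimulus before assigning that loss to an integrin.

Active TGF-β1 starts below the filter and diffuses towards the cells. In treated wells it meets LAP, which binds αvβ6 but is also the very protein that holds TGF-β1 latent. Roughly, 0.5 ng/ml TGF-β1 is 20 pM and 0.5 μg/ml LAP dimer is 7 nM. That is an excess of several hundredfold, at a concentration where I would expect substantial neutralisation. Much of the attractant will probably become latent before reaching its receptors. Losing all of it would bring counts to about 2,000, so partial capture could give 4,000 without any contribution from integrin blockade.

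Could LAP also be mopping up background TGF-β1? The cells are seeded without serum, and what they secrete is mostly latent already, so that is probably minor beside the added cytokine.

Next I follow the cells, which can stay in the gel, cross, divide or escape harvesting. Equal viability doesn't exclude unequal growth, but I see no particular reason for LAP to cut growth or recovery 2.5-fold.

I would therefore report that LAP reduced stimulated invasion by 75%, but that no αvβ6-dependent percentage can be obtained from this design. The student should repeat it with an αvβ6-blocking antibody against an isotype control. An RGE-mutant LAP, which captures TGF-β1 without binding the integrin, would show how much inhibition sequestration alone produces.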